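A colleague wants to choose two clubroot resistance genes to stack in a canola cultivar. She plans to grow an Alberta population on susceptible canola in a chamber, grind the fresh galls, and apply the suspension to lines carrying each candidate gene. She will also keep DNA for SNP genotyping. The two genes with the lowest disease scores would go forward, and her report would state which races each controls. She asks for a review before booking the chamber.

The gene ranking depends on what is in the inoculum. Even one gall can yield isolates of different races, so scores against a pooled suspension cannot show which gene stops which race. She needs several uniform isolates. Single-spore inoculations can fail most of the time, whereas the contents of one washed host cell establish about nine times in ten and are usually nearly pure.

She should harvest about five weeks after inoculation, before decay, and save parental tissue. One workable preparation digests chopped gall in 4 mL of protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes in darkness, at 22–23°C and 40 rpm. She then picks intact, separate, spore-filled cells under a microscope and moves each through fresh water drops until no loose spores are visible. Each cell is vortexed at low speed for 12 minutes in 100 µL of water with 40 small beads. The suspension goes onto three six-day-old susceptible seedlings in one pot, for harvest five weeks later.

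Using a gall mixed at two or more markers, she should compare about ten such pots with ten given matched numbers of bulk spores and ten given single spores, recording infection and genotypes.

An occasional isolate remains mixed, so each needs screening at markers showing both parental alleles. She can confirm purity by sequencing purified spores to about 40×, with filters that keep mixed calls, and accepting about 1% mixed calls or less among called SNPs.

For isolates that pass, her report can safely say that they were raised from single host cells and were nearly pure. She can offer dominance of one genotype per cell as the leading explanation, but asserting it would go too far, since seedling infection could also reduce diversity.

She should re-isolate any failures, test the candidate genes against several verified isolates, and choose the pair with the best combined coverage.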